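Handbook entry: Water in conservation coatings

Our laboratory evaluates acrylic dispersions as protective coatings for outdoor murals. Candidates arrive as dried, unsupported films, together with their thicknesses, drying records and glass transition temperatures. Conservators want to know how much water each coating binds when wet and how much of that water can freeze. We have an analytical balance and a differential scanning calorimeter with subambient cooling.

These data come from cooling wet film in a sealed pan and recording the heat released as water freezes. The scan can only detect binding where water has reached the polymer, so preparation matters most.

1. Weigh dry pieces of matching thickness and annealing history, since both can affect uptake.
2. **Immerse them in excess deionized water at room temperature for seven days.** Wetting film in the pan and scanning promptly can leave the freezing bound peak absent and total bound water low by about a sixth to a half, despite thermal cycling. Slow penetration is the likely reason.
3. Weigh companion pieces daily to see whether uptake levels off. If it does not, report results for a fixed immersion time.
4. Weigh a soaked piece and seal it hermetically to prevent evaporation. Loaded mass minus dry mass is total water.
5. Heat, cool and heat between −60 and 60 °C at 5 °C/min to homogenize the sample. Quantify the next cooling scan, because melting merges free and freezing bound water.
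6. Integrate the sharp free-water peak near −20 °C and the bound-water signal around −40 to −50 °C. Include both parts if hydrophilic comonomers split the latter.
7. Divide each heat by the crystallization enthalpy to obtain water mass. State your value, because the conventional 334 J/g inflates total bound water. Water at −20 °C releases roughly 290 J/g.
8. Subtract free water from total water to get total bound water, then subtract freezing bound water to get nonfreezing water. Divide each by dry polymer mass so that coatings can be compared.
9. Confirm that bound water roughly follows weight gain. If the cold peak is absent, extend immersion before reporting zero.

Support for this timing is limited to a few related acrylics with glass transitions near 30 °C, so watch each new coating's uptake. Validate shorter soaks or long, hot holds against week-soaked pieces.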